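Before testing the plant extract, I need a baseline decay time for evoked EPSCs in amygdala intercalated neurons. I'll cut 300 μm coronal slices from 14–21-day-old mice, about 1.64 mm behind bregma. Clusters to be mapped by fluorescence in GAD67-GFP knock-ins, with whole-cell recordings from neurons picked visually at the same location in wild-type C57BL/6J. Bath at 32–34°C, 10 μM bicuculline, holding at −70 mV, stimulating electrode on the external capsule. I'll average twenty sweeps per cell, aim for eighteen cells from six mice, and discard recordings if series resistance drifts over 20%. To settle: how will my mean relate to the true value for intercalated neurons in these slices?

I'll follow the signal from the external capsule. The stimulus releases glutamate onto the recorded cell, but it can also recruit basolateral neurons, and with bicuculline present their late input could stretch the decay. That mainly happens with strong stimulation and shows as humps or variable latencies, which I can spot before averaging hides them.

Next, is the receiving cell really intercalated without GFP to confirm it? If two of eighteen were neighbours with 50% slower decay, the mean would rise only about 6%. A large bias needs frequent mistakes, which seems unlikely: intercalated cells form dense clusters of small somata, roughly 10 μm across, with input resistances far above those of the large principal cells beside them.

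The current then passes through receptors, dendrites and pipette. At −70 mV in normal magnesium, most NMDA current is left behind. These compact cells filter the remainder modestly: roughly 15 MΩ and 30 pF give 0.45 ms, against a decay of several milliseconds.

I therefore expect your mean to approximate the true, mainly AMPA-mediated decay for intercalated neurons under these conditions. I'd go ahead, using modest stimulation and checking soma size and input resistance as each cell is patched.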